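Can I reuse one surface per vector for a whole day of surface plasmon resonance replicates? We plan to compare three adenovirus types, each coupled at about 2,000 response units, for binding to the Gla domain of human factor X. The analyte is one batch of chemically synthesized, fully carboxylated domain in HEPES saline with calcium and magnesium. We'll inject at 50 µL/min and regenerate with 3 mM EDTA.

Best answer: Cumulative damage from acid stripping is the standard objection to reuse, but you are only chelating metal ions.

One batch serving several different targets did make me pause, because an impurity that affects only some of them can build a false difference into every replicate. Factor X from plasma has that problem. It can contain active Xa, which disturbs measurements on certain adenovirus types, possibly through permanent cleavage. Such material is treated with 125 µM GGACK for 30 minutes on ice and then dialyzed.

For that to happen, though, there must be a source of Xa. Your analyte has never been in plasma and lacks the protease domain, so it can neither carry Xa over nor turn into it. Go ahead and reuse the surfaces, with no inhibitor step. Run at least four concentrations with one duplicated, regenerate for two minutes, and re-equilibrate for one minute in running buffer before the next injection.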